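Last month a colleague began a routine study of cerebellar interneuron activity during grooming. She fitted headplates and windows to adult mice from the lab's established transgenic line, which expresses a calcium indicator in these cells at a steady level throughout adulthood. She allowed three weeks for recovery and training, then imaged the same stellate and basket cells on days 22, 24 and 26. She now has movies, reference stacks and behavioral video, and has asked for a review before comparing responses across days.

The schedule is appropriate, and she can proceed with the comparison.

A three-week delay causes trouble when these interneurons are labeled by a nearby injection of AAV-hSyn-D3cpv. Expression then rises quickly, the cells are bright by days 3–4, and they may remain usable only until about day 6, or about day 12 with mannitol. In that preparation, recovery, training and recording must be planned backward from the expected onset of damage.

Her indicator comes from an established transgene and is already at a steady level. Surgery delivered no virus and started no surge in expression, so the viral deadline has no bearing on her dates. The three weeks gave the windows time to settle and the mice time to become comfortable with head fixation. She has no reason to add mannitol or to repeat the work in the first week.

The ordinary analysis is what she needs.

1. Correct each movie for motion, and exclude frames with large shifts in depth, since grooming can move the brain.
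2. Align the three sessions using blood vessels and the reference stacks, and confirm each cell's identity by its position and shape.
3. Apply the lab's usual quality criteria for window clarity, focus and cell appearance equally to all days.
4. Extract each cell's fluorescence, correct for surrounding neuropil, and calculate ΔF/F = (F − F₀)/F₀, defining the baseline F₀ the same way throughout.
5. Align the traces to grooming onset in the video, and compare similar bouts so that a change in behavior is not mistaken for a change in the cells.
6. Compare responses across days with a model that accounts for repeated measurements of cells within mice.

She can keep the same timetable for her next cohort from this line.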